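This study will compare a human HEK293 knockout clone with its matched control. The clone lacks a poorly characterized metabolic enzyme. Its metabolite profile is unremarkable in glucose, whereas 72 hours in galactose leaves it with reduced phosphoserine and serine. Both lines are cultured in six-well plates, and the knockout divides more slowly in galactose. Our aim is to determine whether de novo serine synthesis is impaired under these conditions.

**Labeling.** Cultures will be seeded to reach equal numbers after 72 hours in galactose. We will then pipette concentrated [U-¹³C₆]glucose into the undisturbed medium, at the smallest piloted dose giving good 3-phosphoglycerate (3-PG) labeling. Four wells per line will be quenched at each of 10 and 30 minutes.

**Rationale.** The medium's own nutrients are unpromising tracers, since glutamine contributes little to 3-PG and galactose feeds glycolysis sluggishly. Glucose reaches 3-PG within minutes, while an established defect can remain detectable.

**Readout.** Ion chromatography–MS will cover 3-PG and phosphoserine, and HILIC–MS will cover serine. Labeled fractions will be M+3 over total M+0 to M+3, corrected for natural abundance. We will infer a downstream block if 3-PG enrichment is high and comparable while both products are less enriched in the knockout. Unequal precursor enrichment will be approximately corrected using product-to-3-PG ratios.

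**Scope.** Because validation is sparse and rapidly reversible defects could escape detection, unpulsed pool sizes will provide a cross-check. We will make no claims about absolute flux or serine's usual carbon source.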